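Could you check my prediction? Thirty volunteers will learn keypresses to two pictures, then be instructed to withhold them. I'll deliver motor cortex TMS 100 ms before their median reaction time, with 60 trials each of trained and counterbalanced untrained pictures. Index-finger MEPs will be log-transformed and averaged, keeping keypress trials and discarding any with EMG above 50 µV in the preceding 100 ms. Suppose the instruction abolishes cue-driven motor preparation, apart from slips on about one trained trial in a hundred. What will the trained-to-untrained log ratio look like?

I first want to know what separates trained from untrained trials once cue-driven preparation is gone. Counterbalancing takes care of picture identity, and coil position and baseline excitability should cancel within each person if the trials are intermixed. The slips won't cancel, because they fall on the trained side. An imminent keypress enlarges the MEP, and a pulse 100 ms before the median reaction time can catch that build-up before any EMG appears, so I can't count on the 50 µV screen to remove them all.

How much could they add? One slip in a hundred is 0.6 trials per person, or about 18 of the 1,800 trained trials. Because the logs are taken before averaging, each slip contributes only its log enlargement. If I assume a rough three- to fivefold increase and let every slip survive the screen, the shift is 0.01 times 1.1 to 1.6, or 0.011 to 0.016 natural log units. Even a tenfold increase gives only 0.023. The real shift should be smaller, since early slips will be rejected for EMG and late ones will have built up little excitability when the pulse arrives.

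For comparison, a rough trial-to-trial standard deviation of 0.6 log units gives a standard error of about 0.11 for each person's difference and 0.02 for the group. To manufacture a 10% rise from fivefold enlargements, I would need slips on about 6% of trials, six times the rate you specify. Keeping these trials therefore doesn't change the prediction.

I expect a log ratio of essentially zero, meaning a trained-to-untrained ratio of about 1. Individuals should scatter on both sides, and the slips should add roughly 0.01 at most to the group mean, well inside a 95% interval of about ±0.04.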